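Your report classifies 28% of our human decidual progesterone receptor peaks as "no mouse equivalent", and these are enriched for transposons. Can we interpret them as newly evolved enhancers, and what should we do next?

Not yet, though they are good candidates. "No mouse equivalent" could reflect a new insertion, an ancient sequence lost in mouse, or a failed alignment, and receptor binding alone doesn't establish enhancer activity. Transposons have been implicated in decidual gene regulation, but unalignable DNA is rich in them anyway.

First confirm that the category means no alignable sequence, and separate out any peaks that align but are unbound in mouse. If it rests on liftOver alone, 28% is probably an overestimate, because even at permissive settings the chains miss regions that other aligners find. Query an independently built multispecies alignment such as Ensembl EPO, spot-check gene order around rescued peaks, and keep only those that neither source places in mouse. Check that these hold up across donors with uniquely mapped reads. Then retest enrichment by transposon family against regions unalignable by the same criteria, matched for length, GC content and mappability.

Next, date the sequences using a multispecies alignment that includes macaque, marmoset, dog and cow. Presence in dog or cow points to mouse loss or alignment failure. A primate-specific transposon under the summit, with an empty insertion site in outgroups, is strong evidence of gain.

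For those, look for a progesterone response element, accessibility and H3K27ac in decidualized stromal cells, and a nearby progesterone-responsive gene. Test the best five to ten by CRISPRi, or by motif-mutant reporter assays if that is impractical. Check for mouse binding near the same genes too, since a new element may simply replace an old one. Until then, I would call them "PGR-bound regions with no detectable mouse alignment" and name the methods used.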